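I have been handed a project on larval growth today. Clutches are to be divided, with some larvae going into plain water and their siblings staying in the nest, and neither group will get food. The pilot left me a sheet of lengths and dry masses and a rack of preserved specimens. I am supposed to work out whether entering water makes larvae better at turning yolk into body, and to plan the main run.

Above all, I need to look inside the guts of both groups. Adding no food does not guarantee a fast. Larvae can pick up microbes and debris from clear water and be passing feces within two days, while their nest mates still hold a bellyful of yolk. I will photograph every larva from underneath at the dissecting microscope, open the opaque ones, and keep separate columns for yolk, foreign contents and feces. The nest larvae will be my reference.

For the main run, I need a sample from each clutch at the split, followed by samples of both groups at identical ages. Several must come early, because visible yolk could be gone by the second day.

The scores will tell me when swallowing starts, and my claims about yolk must stop before then. If that leaves too little time, I can try rinsing the larvae, filtering the water and changing containers often. I would still have to inspect the guts again.

Within that window, I will calculate efficiency for each clutch and treatment as dry tissue gain divided by dry yolk loss. Gut contents belong in neither term, and I must dissect carefully because yolk can sit within the coils. Cleaning out a gut will not undo growth from earlier meals. If swallowed material supplies a fraction f of the measured gain, my estimate is multiplied by 1/(1 − f), so a fifth would put me a quarter too high.

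Finally, I will ask whether the size gap opens before foreign material shows up. If it opens later, or the guts are unreadable, I will write that larvae grew more in water and that yolk use, incidental feeding or both could be responsible.

These are precautions based on qualitative evidence from a single species. I can set them aside if mouths and guts stay nonfunctional throughout.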